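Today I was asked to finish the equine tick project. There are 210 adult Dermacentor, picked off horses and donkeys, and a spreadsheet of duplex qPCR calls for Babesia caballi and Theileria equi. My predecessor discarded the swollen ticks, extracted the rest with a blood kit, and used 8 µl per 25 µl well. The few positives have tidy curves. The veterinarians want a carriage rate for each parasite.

A blank in this spreadsheet can arise because the well held no parasite DNA or because the extract stopped it amplifying. Discarding swollen ticks does not exclude the second route, since attachment seems to matter more than visible blood, and a blood kit may not remove the problem. Nor do tidy curves reassure me. This inhibition tends to be all or nothing, and it can silence one target while sparing the other.

What I know comes from Ixodes, and even there labs disagree, so I need to find out for Dermacentor with our reagents. I will pull 48 negative extracts, covering both hosts and whatever feeding stages remain. With 10,000 copies of each target per reaction in the master mix, I will run each at 2, 5 and 10 µl next to a spike-only well. Then I will count the vanished spikes for each parasite, and look at Cq as well.

I expect to settle on 2 µl, but only if nothing fails there; otherwise I go lower. If the larger volumes lose spikes, every old negative gets repeated in duplicate at the validated volume before I give out rates.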